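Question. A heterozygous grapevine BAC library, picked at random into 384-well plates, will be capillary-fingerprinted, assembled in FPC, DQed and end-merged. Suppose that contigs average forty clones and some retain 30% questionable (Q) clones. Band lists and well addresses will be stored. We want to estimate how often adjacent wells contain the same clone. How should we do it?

Model answer. Allelic clones might seem liable to pass as duplicates, but random picking will rarely put them side by side.

A subtler concern is that the map is built and checked by one criterion, allowing errors to confirm themselves. Antibodies against overlapping protein regions can similarly agree on a wrong band, probably through a common cross-reaction. Here, strong band sharing can preserve false joins through DQing, with Q fractions above about 20% as a warning. Labs disagree on that sign, so anyone relying on contig continuity should verify it with independent anchors.

Our estimate doesn't rely on continuity. Joining two distant regions changes neither a clone's bands nor its well address. Compare fingerprints from adjacent wells, count nearly identical pairs, and divide by the number of adjacent pairs successfully fingerprinted.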